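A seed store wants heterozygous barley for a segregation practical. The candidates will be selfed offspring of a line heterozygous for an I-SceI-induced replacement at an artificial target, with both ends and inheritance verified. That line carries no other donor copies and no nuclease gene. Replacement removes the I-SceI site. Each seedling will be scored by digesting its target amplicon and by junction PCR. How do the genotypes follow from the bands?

Hastily rejecting half-cut seedlings would discard the very plants wanted. That pattern misleads in primary barley transformants whose donor shares the target's promoter, where junctions can lie elsewhere or go uninherited.

These seedlings, however, receive one allele from each gamete of a verified parent with no stray donor or nuclease. The junction can only come from the replaced allele. Two original alleles therefore give complete cutting, two replacements give none, and one of each gives roughly half, in an expected 1:1:2 ratio. Keep the half-cut, junction-positive seedlings as true heterozygotes.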